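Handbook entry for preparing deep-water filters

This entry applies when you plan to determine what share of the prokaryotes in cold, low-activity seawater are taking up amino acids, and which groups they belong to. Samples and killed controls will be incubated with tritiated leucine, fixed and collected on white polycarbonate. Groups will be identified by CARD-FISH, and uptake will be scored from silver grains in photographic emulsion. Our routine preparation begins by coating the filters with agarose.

1. Confirm the label on the sample sheet, because it determines the order of work. When activity is detected by clicking a dye onto homopropargylglycine, embedding beforehand doubles background in aged seawater. Faint samples of that kind are clicked unembedded with picolyl azide and copper protectant, then transferred to gelatine-coated slides. These filters carry tritiated leucine and undergo no click reaction, so embedding first is correct.

2. Coat the filters with low-melting-point agarose as usual and let them dry. The coating holds cells in place during the enzyme treatments and washes that follow.

3. Permeabilise the cells and inactivate their own peroxidases. This lets the enzyme-linked probe enter and prevents false signals.

4. Hybridise, wash and amplify with fluorescent tyramide, so that even cells with few ribosomes can be identified.

5. Expose live samples and killed controls to the emulsion for the same time, then develop them. The controls show how many grains appear without active uptake.

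6. Counterstain with DAPI, and report the percentage of each group associated with silver grains.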